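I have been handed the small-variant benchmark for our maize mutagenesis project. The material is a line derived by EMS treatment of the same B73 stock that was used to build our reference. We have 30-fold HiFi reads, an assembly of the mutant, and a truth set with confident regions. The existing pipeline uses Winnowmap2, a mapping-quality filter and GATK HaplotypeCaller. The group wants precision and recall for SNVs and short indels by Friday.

A read can be placed correctly only if the reference contains the sequence it came from. When a plant carries a lot of DNA that its reference lacks, those reads settle on related repeats, often with high mapping quality and inside confident regions, and produce clusters of false SNVs. With an unrelated inbred, I would therefore expect minimap2 to beat Winnowmap2, and I would simulate reads and filter them by origin to measure the damage.

This line, though, comes from the reference stock itself. EMS mainly causes point mutations, so essentially every read has a proper home. Maize being repetitive does not change that. I have no reason to run the simulation or replace the aligner, and mapping quality and the mask can do their ordinary jobs.

I will run the existing pipeline with diploid calling and remove calls with quality by depth under 2, or under 5 for single-base indels. Within the confident regions, I will report precision P, recall R and F1 = 2PR/(P+R), keeping SNVs and indels separate.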